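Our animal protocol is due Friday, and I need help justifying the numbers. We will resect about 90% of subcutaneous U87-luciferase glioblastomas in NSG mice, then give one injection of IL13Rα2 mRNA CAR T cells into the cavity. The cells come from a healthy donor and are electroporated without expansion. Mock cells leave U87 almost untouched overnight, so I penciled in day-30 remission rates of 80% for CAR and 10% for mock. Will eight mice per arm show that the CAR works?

Probably not with that endpoint. Budget for 85–90% mock remission, since unexpanded human T cells can slowly destroy a small local remnant despite doing little overnight. Even a CAR achieving 95% against 85% would need around 140 mice per arm.

Write in tumor burden across days 2–8 as primary, with day-30 remission secondary. The CAR should act during that interval, while mock regression generally begins near its end. Image postoperatively, apply a residual-signal cutoff, and reimage on alternate days. Test the change in log bioluminescence against mock cells from the same donor. Include saline and an irrelevant CAR, and look for early separation from both cell controls.

Justify your numbers with n = 16(σ/Δ)² + 1, where σ is the standard deviation of that change and Δ is your target difference. Eight mice suffice if Δ is a little over 1.5σ.

Also consider five days of expansion to limit background remission and graft-versus-host disease. The mock estimate is imprecise, and the window is unverified for one unexpanded dose. Request a pilot to measure σ, CAR duration and the start of mock regression before fixing the analysis.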